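An instrument's noise floor stays put however dilute a urine sample becomes. When that signal is divided by the urine's overall solute concentration, as is customary, a volunteer who drinks water appears to produce more of a metabolite.

The opposite error occurs in transfected cells. Supplying extra threonine transfer RNA can increase both a test protein and the GFP used as its benchmark, perhaps by reading additional codons, so a real gain disappears on division. In each case, movement in the divisor is misread as news about the thing measured.

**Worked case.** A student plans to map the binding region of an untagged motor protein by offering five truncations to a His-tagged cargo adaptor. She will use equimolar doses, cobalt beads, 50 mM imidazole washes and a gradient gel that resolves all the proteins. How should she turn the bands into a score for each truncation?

The tempting benchmark is one of the interacting partners, and any benchmark that follows the effect will hide some of it. Recovered adaptor would resemble GFP more than urine solutes, being highest where the response is strongest. A truncation missing part of the site could then appear almost intact, and the region would be drawn too narrowly.

Because stringent imidazole washing can leave more bait behind when prey is bound, she should score prey directly. She should use identical adaptor input, convert each truncation to picomoles with its own standards, subtract its recovery on adaptor-free beads, and compare it with full-length protein. Recovered adaptor belongs in a separate column, and enters the score only if replicated adaptor-only controls show that prey doesn't affect it.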